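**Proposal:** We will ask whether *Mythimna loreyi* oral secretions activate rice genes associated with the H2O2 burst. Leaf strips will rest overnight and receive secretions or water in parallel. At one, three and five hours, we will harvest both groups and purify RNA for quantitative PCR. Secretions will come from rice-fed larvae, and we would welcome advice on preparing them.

**Review:** Daily rhythms in expression would be the usual concern, but the time-matched controls account for them. I looked harder at the use of a raw mixture upstream of a sensitive measurement, since accompanying compounds can stifle a reporting reaction and make a real response vanish.

With these secretions, the vulnerable reaction is luminol chemiluminescence. Crude material inhibits it even at 1:500 and can hide the burst of leaf strips altogether. Measuring that burst calls for dialysis at 3.5 kDa, followed by treatment at 1:100.

This proposal, however, measures transcripts in purified RNA. No luminol is involved, and crude secretions work for gene expression readouts. The ordinary preparation is therefore appropriate. Collect from late instars fed on rice for at least three days, spin out debris, and apply the crude supernatant, harvesting on the schedule proposed.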